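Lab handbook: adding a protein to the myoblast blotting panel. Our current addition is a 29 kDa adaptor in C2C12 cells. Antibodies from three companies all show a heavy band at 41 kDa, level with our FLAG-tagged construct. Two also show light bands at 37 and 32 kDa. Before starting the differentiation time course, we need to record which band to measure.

Test all three bands separately. The heavy one could be a shared cross-reaction, and the adaptor one of the light ones.

1. Map each immunogen, adding an antibody against another region if they overlap. Overlapping antibodies can bind the same wrong protein, whoever sells them.
2. Blot tagged, untagged and empty-vector transfections together with an anti-adaptor antibody. Take position from the untagged product, because FLAG can slow migration beyond its added mass. Evidence on the shift's size is thin, so measure your own.
3. Choose a differentiation stage rich in adaptor mRNA, so that weak antibodies can detect the protein.
4. Most importantly, probe equally loaded knockout and parental lysates with every antibody to see which band depends on the gene. Verify the knockout yourself, since gene traps can retain full-length transcript. A verified knockdown also serves.
5. Record the band that follows depletion, appears with antibodies against unrelated regions and matches the untagged product. Neither strength nor faintness proves identity. Mark bands that survive effective depletion as probably nonspecific.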